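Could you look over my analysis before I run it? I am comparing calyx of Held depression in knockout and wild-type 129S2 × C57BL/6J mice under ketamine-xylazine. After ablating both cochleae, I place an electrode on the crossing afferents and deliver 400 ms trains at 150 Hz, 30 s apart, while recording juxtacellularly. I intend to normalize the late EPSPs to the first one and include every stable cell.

A hasty verdict would reject your data because of the strain, and waste good recordings. With intact ears, these hybrids fire rapidly in silence, which probably depresses the calyx in advance and leaves sound little to add. That is when young C57BL/6J mice and cells under 20 Hz are needed.

Ablating the cochleae removes that ongoing drive, so your trains start from rest. Proceed as you intended. Divide the mean maximum EPSP slope in the final 50 ms by the first EPSP's slope, and compare genotypes using all stable cells.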